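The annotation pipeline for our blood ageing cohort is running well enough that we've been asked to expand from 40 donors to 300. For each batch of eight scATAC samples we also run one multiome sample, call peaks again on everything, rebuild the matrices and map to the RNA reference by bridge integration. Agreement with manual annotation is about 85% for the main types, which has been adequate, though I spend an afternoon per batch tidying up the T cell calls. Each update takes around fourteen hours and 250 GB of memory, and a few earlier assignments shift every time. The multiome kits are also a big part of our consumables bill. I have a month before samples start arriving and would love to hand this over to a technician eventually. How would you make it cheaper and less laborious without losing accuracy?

I'd freeze the reference and feature set, stop running multiome with every batch, and map each new sample independently. Your existing multiomes should be enough for blood, and earlier labels will stop shifting.

1. In week one, build one bridge from your best multiomes, covering the age range and both sexes. Make a version with peaks and another with gene activity scores (fragments over each gene body plus 2 kb upstream). Gene activity needs no peak calling and can label the main types more accurately, probably because it is less sparse. Save the features, LSI models and software versions.
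2. In week two, test both on donors excluded from the bridge, counting against the same fixed features and projecting them. Compare with your 85% baseline, checking each cell type and age group, and keep the better version. Any gain for T cell subsets is less certain.
3. In week three, add a second mapping step for T cells alone, using your curated calls to tune confidence thresholds. Give uncertain cells a broader label automatically.
4. In week four, have the technician run it as one containerised command, with a report flagging low depth, poor TSS enrichment and excess uncertain calls. Review only flagged samples.

Keep one multiome every five or so batches, and after protocol changes, to detect drift. If older donors map poorly, add bridge samples from that group and issue a new reference version.

Keep the fragment files so that you can call peaks per cell type once at the end, recovering age-related sites missing from the fixed set. For further savings, pool donors of mixed ages and demultiplex by genotype.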